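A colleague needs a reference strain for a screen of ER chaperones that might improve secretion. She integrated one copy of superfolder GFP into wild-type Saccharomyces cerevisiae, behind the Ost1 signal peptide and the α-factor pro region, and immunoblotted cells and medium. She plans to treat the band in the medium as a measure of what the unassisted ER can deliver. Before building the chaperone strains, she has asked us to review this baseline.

A band in the medium is what remains after protein has entered the ER, left it, and escaped sorting in the Golgi. In this yeast, Vps10 diverts GFP to the vacuole, and her hybrid leader suffers more of this loss than Ost1 alone, for unresolved reasons. Her baseline therefore probably understates ER output, and her hits could reflect altered sorting.

The pro region mainly helps this GFP by rescuing posttranslational ER entry. Cotranslational Ost1 already secures entry, and the faster export provided by the pro region adds no yield. The hybrid works well in Pichia pastoris, but for her host I recommend these steps.

1. Most importantly, rebuild the reference with mature GFP directly after Ost1. Preserve signal peptidase cleavage, and omit the pro region, Kex2 site and spacer.
2. Immunoblot cells and medium from single-copy integrants of both designs at the screen's expression level. Very high expression might make the pro region useful.
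3. Check cleavage by product size or mass spectrometry.
4. Image the cells. Cytosolic fluorescence indicates failed entry, while vacuolar fluorescence, confirmed with FM 4-64, indicates diversion. An ER pool alone does not justify restoring the pro region.
5. If GFP reaches the vacuole and the strain can be changed, remove domain 1 of Vps10 and confirm that carboxypeptidase Y stays intracellular. An F-fold gain means that roughly 1 − 1/F of the secretable product was being lost, assuming unchanged synthesis.

The mechanism rests on one reporter, and other labs' results are mixed, so she should let her own blots settle the baseline. If she later tests hits on another protein, even a fluorescent one, she should first compare Ost1 alone, the hybrid and the complete α-factor leader for yield and processing.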